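A PCR band can confirm that both copies of a Candida gene are gone while revealing nothing about the surrounding chromosome. Every deletion clone may have lost one parental version of that region, possibly because the deletion is otherwise lethal. The gene is then declared nonessential on the evidence of exceptional survivors.

A related distortion develops over time in bacteria engineered to record a protein's DNA-binding sites as mutations. Although the mutations are inherited, the share of cells bearing them can decline with continued culture, probably because heavily edited cells divide more slowly. In each case, propagation appears to sort the cells in favour of those least affected by the manipulation.

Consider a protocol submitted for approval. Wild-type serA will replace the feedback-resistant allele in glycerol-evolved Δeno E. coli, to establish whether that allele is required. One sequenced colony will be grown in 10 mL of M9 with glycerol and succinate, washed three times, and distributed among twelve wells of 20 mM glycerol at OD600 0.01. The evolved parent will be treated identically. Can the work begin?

The 10 mL culture offers the same opportunity for sorting. Sequencing the colony, like the fungal PCR, confirms the edit without guaranteeing what is finally assayed. Many substitutions can release SerA from inhibition, and with glycerol available their carriers probably outpace the true revertants, as lightly edited bacteria outpace the others. They would pass through the washes into all twelve wells, and a required allele would appear reproducibly unnecessary.

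Revise the preculture first, since a medium that rescues growth can still select suppressors when it contains the test substrate. Limiting generations is useful, but the main remedy is to grow both strains in M9 with xylose and 40 mM succinate, trying xylose at 5 to 10 mM. Escape on glycerol is then absent for more than five days. This is known for only one background, and its explanation is uncertain. Replace the single starter with about eight from separate verified colonies, include supplemented viability wells, and follow each for at least five days. Sequence the full serA gene from any revertant that grows on glycerol alone.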